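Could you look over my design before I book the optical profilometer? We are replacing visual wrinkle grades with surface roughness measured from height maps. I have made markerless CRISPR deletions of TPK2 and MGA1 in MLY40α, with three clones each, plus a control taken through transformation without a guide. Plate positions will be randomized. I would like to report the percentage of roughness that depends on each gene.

The strains need attention first. Unlike MLY41a, MLY40α has a stop at RIM15 codon 406 that removes the kinase domain. Your control will still wrinkle almost normally, but either deletion flattens colonies far more in that background. Every clone inherits the stop, and a finer instrument will simply measure the exaggerated effect more precisely.

1. Sequence RIM15 in your stock, looking for 1216G>T.
2. Use CRISPR to repair it in the control and both knockouts, and confirm by sequencing. Keep the unrepaired versions.
3. Use repaired MLY40α as the reference. Substituting MLY41a would add a smaller, separate difference, since MATa colonies are somewhat more complex anyway.
4. Grow all six genotypes together on yeast extract and peptone agar with 0.5% glucose, and scan on day six.
5. Report 100 × (control − knockout)/control using the repaired strains' roughness. Give the unrepaired comparison separately.

Expect repair to bring much of the structure back. That expectation comes from visual grading, so let your paired scans establish its size in roughness units.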